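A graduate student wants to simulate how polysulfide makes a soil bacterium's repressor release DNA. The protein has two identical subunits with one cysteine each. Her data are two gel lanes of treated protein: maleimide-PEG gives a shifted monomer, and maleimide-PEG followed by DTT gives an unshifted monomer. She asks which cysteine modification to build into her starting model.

**1. Do these lanes justify placing a persulfide on each subunit?**

No. They support sulfur incorporation, but polysulfide can also connect subunits through a sulfur bridge that comes apart during labeling. A wholly crosslinked preparation could give exactly her bands, and she would then simulate two free side chains where a covalent tether belongs.

**2. Which measurement should decide the model?**

She should divide freshly treated protein into three portions, giving one no label, one 1–5 mM maleimide-PEG, and one label followed by excess DTT. All go unboiled onto non-reducing SDS-PAGE. In the unlabeled lane, dimer intensity divided by dimer plus monomer intensity estimates crosslinking. An oxidized control is no substitute, because ordinary disulfide dimers withstand labeling.

**3. What should she build for each outcome?**

Unlabeled monomer supports a persulfide or longer chain. Dimer that turns into PEGylated monomer favors a bridged model, and a mixture calls for both. The bridge structure is only inferred, so she should examine intact masses, including the dimer range, allowing 32 Da per extra sulfur.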